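When does "undetected" mean "absent"? Oceanographers spot a cyanobacterium living inside diatoms by its orange glow. In some blooms it shines red instead, for reasons nobody knows, and blends in with its host on the counting filter. Symbionts in neighbouring species still look orange, lending credibility to a false zero.

Biochemists can be misled too. An antiserum that readily detects a bare protein may overlook the same protein bearing the fatty acid myristate, perhaps because the attachment hides the recognition site. In both cases, success with the familiar form says little about a variant.

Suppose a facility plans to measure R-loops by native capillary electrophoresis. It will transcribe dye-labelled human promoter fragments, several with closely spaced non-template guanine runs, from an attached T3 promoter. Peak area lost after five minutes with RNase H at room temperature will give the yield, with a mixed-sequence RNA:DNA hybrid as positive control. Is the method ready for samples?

Here too, one response must reveal every form, and the control, like the orange neighbours, vouches only for the easy one. The guanine runs can fold the displaced strand into a G-quadruplex. In gel assays, such R-loops can partly resist gentle digestion, especially when short loops apparently stabilise the fold. The facility might therefore underrate its most R-loop-prone fragments.

Laboratories have obtained mixed results, and this setup needs its own check: digestion time courses at 25 and 37 °C. Peak order may differ from band order, so assign peaks afresh. A quadruplex-only marker locates folded DNA, transcription with ITP should remove R-loops, and 7-deaza-GTP should remove only those whose quadruplex includes RNA. Calculate yield from all verified peaks in the undigested trace, and report resistance separately.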